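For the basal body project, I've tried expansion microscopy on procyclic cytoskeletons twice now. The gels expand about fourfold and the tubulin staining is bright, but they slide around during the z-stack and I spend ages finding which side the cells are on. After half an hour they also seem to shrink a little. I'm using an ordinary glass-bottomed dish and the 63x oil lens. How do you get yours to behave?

Coat the glass with poly-L-lysine, which grips the negatively charged gel. Cover it with 0.1 mg/ml for 30 minutes, rinse with water and let it dry. Cut a piece of fully expanded gel about a centimetre square, wick away the water with lint-free tissue, and press it down gently with a soft brush. Blotting matters, because even coated glass won't hold a gel floating on a water film.

Find the cell side first in an uncoated dish. Cut two neighbouring pieces, flip one, and check the tubulin at 10x or 20x. The cytoskeletons lie at the face that touched the original coverslip, and the 63x will only reach them with that face down. Next time, cut an asymmetric notch while you still know which side is which.

The shrinkage is probably evaporation. Once the gel has stuck, put a drop or two of pure water on top, tuck damp tissue around the dish edge and close the lid. Flooding will lift it, and PBS will shrink it. Allow five to ten minutes to settle, and keep spare pieces in water.

Your oil lens is fine for cytoskeletons close to the glass, though water immersion is better if the image blurs with depth. If drift persists, use a freshly coated dish and secure the gel edges with 2% low-melting agarose made in water.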